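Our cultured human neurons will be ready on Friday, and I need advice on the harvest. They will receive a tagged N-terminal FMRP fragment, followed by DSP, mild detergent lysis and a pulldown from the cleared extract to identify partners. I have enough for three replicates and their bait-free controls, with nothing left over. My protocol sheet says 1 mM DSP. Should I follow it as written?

Use 10 µM DSP for 30 minutes at room temperature, including in the controls. At 1 mM, expect most of the fragment to be lost in the clearing pellet, probably as crosslinked networks. Even 50 µM may be too much. Save the pellets and blot them beside the supernatants.

This hundredfold reduction has limited support and no proven advantage over omitting DSP. When you have spare neurons, test 0.5–100 µM against untreated cells, choose the highest dose that shifts neither bait nor a known partner into the pellet, and check whether partner recovery improves.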